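A sports physiologist would assume that whatever is drunk and not urinated has been retained. From today's reading, that can fail with concentrated milk drinks. Unabsorbed carbohydrate holds water in the bowel, and the formula books the resulting stool as successful rehydration. The stool has to be weighed too.

Then there is brain mapping, where software is graded by how far its alignment falls from an expert's landmarks. The expert also misses, sometimes by more than the software, which gets blamed for both. Testing her on simulated sections exposes her share.

The common thread is an unmeasured contributor hiding inside a number attributed to something else.

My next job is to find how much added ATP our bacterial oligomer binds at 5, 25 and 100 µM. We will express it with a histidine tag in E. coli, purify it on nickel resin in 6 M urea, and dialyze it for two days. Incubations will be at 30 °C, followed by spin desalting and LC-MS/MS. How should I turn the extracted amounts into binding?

I'd be tempted to call everything retained "bound during incubation", and that would sweep in every other source. Free ATP slipping through the column is one, which an ATP-only blank covers. The overlooked one, like the stool or the expert, is the protein's own cargo. It would push occupancy upward, proportionally most at 5 µM, making binding there look better than it is.

I couldn't have deduced this, but ATP and ADP can persist through 6 M urea and repeated dialysis. They probably come from the host, and only traces are known, so I need a figure for each preparation. I'll extract one aliquot straight after purification, and run another through the entire procedure without ATP. Total occupancy will be protein with ATP minus ATP alone, and baseline will be protein without ATP minus buffer, each per recovered monomer. I'll report both, with their difference as net gain.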